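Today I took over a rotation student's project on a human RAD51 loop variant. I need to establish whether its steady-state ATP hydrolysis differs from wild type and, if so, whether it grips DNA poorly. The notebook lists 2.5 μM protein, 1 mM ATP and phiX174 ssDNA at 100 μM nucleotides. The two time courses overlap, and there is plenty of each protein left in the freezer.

That works out to 40 nucleotides per protomer, so I cannot trust the overlap yet. Wild type slows once ssDNA exceeds its optimum, enough to disguise a variant that is almost twofold slower.

I will repeat the comparison at 7.5 μM nucleotides, or three per protomer, within a series of 0, 1, 2, 3, 4, 6, 10 and 30 per protomer for both proteins. If the variant tops out lower at the same ratio and never catches up to wild type's maximum, weak binding is unlikely. If it tops out later, I will recheck concentrations and measure binding.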